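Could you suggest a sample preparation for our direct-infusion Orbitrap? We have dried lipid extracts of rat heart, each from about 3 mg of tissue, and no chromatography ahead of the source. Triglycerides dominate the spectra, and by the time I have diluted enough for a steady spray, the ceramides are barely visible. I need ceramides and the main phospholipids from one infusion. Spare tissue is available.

Most people would first wash out the fat with hexane against 95% methanol. That keeps phospholipids, but expect less than half the ceramide signal that anhydrous methanol gives. The loss happens in the tube, so infusion suffers just as LC-MS does.

Use 2% water instead. It removes most triglycerides and cholesteryl esters and costs about a quarter of the ceramide signal.

Extract your spare tissue with class-matched standards, including deuterated ceramide, already added. To each dried extract, add 2 mL of hexane and 1 mL of methanol containing an accurately measured 2% water. Vortex three times for 30 seconds and centrifuge for five minutes. Dry the lower layer under nitrogen at 30°C, then reconstitute it at less dilution than before. The standards correct for losses, but they cannot bring back an invisible peak.

These loss estimates rest on limited evidence from another tissue. Partition pooled heart extract in triplicate at 0%, 2% and 5% water, infuse both layers, and adopt the least water that clears enough fat.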